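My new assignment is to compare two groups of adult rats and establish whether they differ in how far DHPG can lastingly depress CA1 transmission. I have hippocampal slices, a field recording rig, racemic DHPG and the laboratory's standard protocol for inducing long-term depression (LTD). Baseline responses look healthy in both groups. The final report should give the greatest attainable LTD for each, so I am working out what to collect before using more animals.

To report the greatest LTD, I have to show that more drug adds nothing. The customary 100 µM is fine for reliable induction, but it delivers roughly half of what is attainable, even though it almost saturates receptor assays. Half-maximal LTD needs around 120 µM in dorsal tissue and 70 µM in ventral tissue. A group difference there could reflect either sensitivity or capacity. If I could afford just one concentration, I would choose 1 mM.

First, I will plan the full series, with one treatment per slice: vehicle, 10, 30, 100, 300 and 1,000 µM, each for ten minutes. Dorsal tissue also gets a 3 mM condition.

Second, I will budget 3.7 mg for each 20 mL of 1 mM solution, made freshly in saline with its pH checked. This avoids the 10% dilution caused by a 10 mM aqueous stock.

Third, I will standardise the cutting method and use only the first four or so complete slices from one end, since ventral slices depress more.

Fourth, I will take input/output curves from threshold to ten times threshold, at baseline and 40 minutes after washout begins. Straight-line fits of field EPSP slope against fibre volley amplitude control for recruitment and give LTD (%) = 100 × (1 − final gradient / baseline gradient).

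Fifth, I will describe each group by LTD = maximum × C^h / (EC50^h + C^h), letting h vary and using C for concentration. Maxima and EC50 values each get their own extra sum-of-squares F test.

Finally, I will require similar LTD at the top two doses and a well-defined plateau for every readout. The guidance comes from sparse evidence in young adult males, so other ages, later measurements or repeated applications need rechecking. I cannot assume millimolar selectivity either, so I will look for unchanged volleys and abolition by mGlu1 and mGlu5 antagonists given together.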